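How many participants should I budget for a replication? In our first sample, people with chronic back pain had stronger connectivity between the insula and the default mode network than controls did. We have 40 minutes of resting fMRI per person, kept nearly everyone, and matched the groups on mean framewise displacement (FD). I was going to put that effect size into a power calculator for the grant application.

Check the effect size first. People in pain might lie rigid and then shift abruptly, matching controls on mean FD while producing different artifacts. A replication could reproduce those too.

1. Summarize each FD trace by its mean, median, standard deviation, skewness, log maximum, gamma-fit shape and log scale, and three Hurst estimates (wfbmesti in MATLAB). Include the wavelet variance fraction at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).
2. Run principal component analysis on the standardized participant averages, and compare patients with controls on scores and features.
3. Remove five components from connectivity by regression. If a partial least squares permutation test shows that the features still predict the leftovers, remove more until it does not.
4. Re-estimate the group difference with those covariates.

For 80% power at a two-sided 5% level, you need roughly 16/d² people per group, where d is the adjusted difference divided by the residual standard deviation. Halving d thus quadruples recruitment. Allow extra if the components correlate with group.

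The size and direction of this bias are not established, and adjustment can remove real pain effects, so show both estimates and budget for the smaller.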